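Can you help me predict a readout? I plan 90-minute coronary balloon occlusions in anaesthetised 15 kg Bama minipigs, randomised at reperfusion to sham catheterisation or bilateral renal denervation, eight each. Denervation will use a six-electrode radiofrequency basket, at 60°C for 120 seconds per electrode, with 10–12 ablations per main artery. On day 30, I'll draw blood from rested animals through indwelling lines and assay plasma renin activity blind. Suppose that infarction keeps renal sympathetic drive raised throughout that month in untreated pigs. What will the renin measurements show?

Renal sympathetic nerves stimulate renin release through beta-1 receptors on juxtaglomerular cells. If infarction keeps that drive raised, your sham pigs will have a sustained stimulus that denervation should largely remove. Sampling rested animals through indwelling lines helps, because it avoids the renin surges caused by restraint or anaesthesia.

If the result came out backwards despite good controls, I would look first at the artery. Sham catheterisation doesn't reproduce thermal injury, and a narrowed renal artery releases renin through the pressure-sensing mechanism, which needs no nerves. Your pigs have small vessels, and 10–12 lesions is substantial treatment. However, overriding the denervation effect would take a flow-limiting stenosis, roughly 60–70% of the diameter, or appreciable renal infarction, in several animals. Temperature-controlled, spaced lesions in a blood-cooled artery usually cause transient spasm and swelling, then heal with little loss of lumen. An occasional high outlier is plausible, but a reversal of the group effect is unlikely. Terminal angiography and a look at the kidneys would identify such an animal.

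The other hidden failure would be nerves that survive or regrow, since delivering energy doesn't prove denervation. To abolish the difference, most of the functional supply would need to be intact at day 30. Multiple bilateral lesions should reach much of it in animals this small, and functional recovery generally takes longer than a month to complete. This is more likely to shrink the effect than erase it, and renal cortical noradrenaline would show how much.

I expect day-30 plasma renin activity to be lower in the denervated pigs than in the shams, whose values should be raised by the infarct. It should move towards normal without disappearing, because perfusion pressure and macula densa signals still regulate release. Individual values may overlap, but the group difference should be in that direction.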